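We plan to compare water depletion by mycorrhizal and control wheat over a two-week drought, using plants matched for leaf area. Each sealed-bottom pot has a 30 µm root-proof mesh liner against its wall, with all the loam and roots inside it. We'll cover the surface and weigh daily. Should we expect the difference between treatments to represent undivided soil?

Bigger plants drinking more would be the usual objection, but you have matched leaf area. Mesh in a drying experiment also catches the eye, because a divider that impedes controls can flatter any treatment that gets past it. Drying loam can lose contact with mesh, probably by shrinking, which strands water in root-free compartments unless hyphae bridge the break.

That requires soil water on the far side of the mesh from the roots. Yours is all on the same side, so the loam is already undivided and there is nothing for hyphae to reconnect.

Expect a fair comparison, though its size and direction must be measured. Start the pots at equal moisture, weigh them at the same hour each day, and subtract mean control loss from mean mycorrhizal loss, reporting the replicate uncertainty.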